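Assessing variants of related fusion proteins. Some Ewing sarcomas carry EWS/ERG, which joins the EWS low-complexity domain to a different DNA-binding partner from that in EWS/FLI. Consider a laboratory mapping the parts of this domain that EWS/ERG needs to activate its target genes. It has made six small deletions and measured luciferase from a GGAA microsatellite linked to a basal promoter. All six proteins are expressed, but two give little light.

Declaring those two variants inactive could mistake weakened proteins for dead ones. In EWS/FLI, a domain mutant can barely stimulate an isolated repeat yet rival wild type on the native promoter, while its endogenous function is partial. Assay all six on the native NR0B1 promoter alongside the same repeat alone, comparing each with wild type at similar protein levels. Success on just one reporter means context-dependent activity, and inactivity in these assays requires failure on both. Evidence is sparse even for EWS/FLI and may not extend to EWS/ERG, so verify by depleting the endogenous fusion and measuring rescue across many genes.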